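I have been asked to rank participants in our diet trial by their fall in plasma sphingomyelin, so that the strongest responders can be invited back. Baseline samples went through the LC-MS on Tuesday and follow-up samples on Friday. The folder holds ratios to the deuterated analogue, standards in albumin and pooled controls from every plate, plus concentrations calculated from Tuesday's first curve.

My ranking needs Tuesday and Friday on the same scale. Deuterated analogues do not guarantee that, since a sagging calibration slope would masquerade as a dietary response. I will refit every plate's standards with 1/concentration weighting, then compute (ratio − intercept)/slope from each injection's nearest acceptable curve. The controls should then be level across days.

Their coefficient of variation also matters: at 10%, differences between single measurements have a standard deviation near 14%. Before inviting borderline responders, I will remeasure their paired samples in interleaved replicates alongside new standards.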